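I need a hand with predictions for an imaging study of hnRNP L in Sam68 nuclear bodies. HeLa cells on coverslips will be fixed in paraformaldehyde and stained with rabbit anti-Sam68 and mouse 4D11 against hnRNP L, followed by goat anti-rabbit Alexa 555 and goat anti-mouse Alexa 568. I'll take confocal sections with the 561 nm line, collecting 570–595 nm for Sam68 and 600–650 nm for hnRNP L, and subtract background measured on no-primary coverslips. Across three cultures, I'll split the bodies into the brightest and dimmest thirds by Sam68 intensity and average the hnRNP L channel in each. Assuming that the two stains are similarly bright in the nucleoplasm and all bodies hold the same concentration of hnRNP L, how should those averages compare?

Equal hnRNP L concentrations would suggest equal averages. However, the 561 nm line excites both dyes well, and Alexa 555 has a substantial emission tail at 600–650 nm. With similarly bright nucleoplasmic stains and Sam68 concentrated in the bodies, that spillover will be appreciable and will rise with the very intensity you are sorting by. No-primary coverslips lack this signal, so subtracting them cannot correct it. Alexa 568 also leaks into the Sam68 window, reinforcing the correlation.

The brightest third will therefore read higher in the hnRNP L channel despite having the same concentration. Switch one secondary to Alexa 488 or 647, scan sequentially, and confirm separation with single-stained coverslips.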